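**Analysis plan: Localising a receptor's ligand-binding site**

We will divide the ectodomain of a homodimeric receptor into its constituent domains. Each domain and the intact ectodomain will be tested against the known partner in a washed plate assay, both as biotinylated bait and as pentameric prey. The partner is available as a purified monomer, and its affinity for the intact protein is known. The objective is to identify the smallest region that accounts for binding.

**Selection for follow-up.** Fragments will proceed to surface plasmon resonance (SPR) even if they are negative in both plate orientations. An isolated domain of a homodimeric receptor can give that result and nevertheless bind with approximately intact affinity when immobilised on a chip. Advancing only plate hits could thus exclude the correct domain. No dimers will be engineered, and no multi-domain site proposed, before these measurements.

**Surfaces.** Streptavidin chips will be run in HBS-EP at 37°C. The reference cell will carry about 150 response units of biotinylated tag. Fragments and the intact ectodomain will occupy separate cells, loaded according to target capture = reference capture × construct mass / reference mass.

**Acquisition.** The partner will be gel-filtered directly before use and injected at 20 µl/min, spanning roughly 0.1 to 10 times the intact dissociation constant (KD). Surfaces will be regenerated between cycles, with 2 M NaCl as the first condition tried. Duplicate injections must superimpose for a run to be accepted.

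**Estimation.** Reference-subtracted plateau responses will be fitted to R = Rmax × C / (KD + C), where C denotes partner concentration and Rmax the saturating response. Each fragment will be compared with the intact ectodomain in the same orientation.

**Decision rules.**

1. If SPR cannot be performed, negative domains will be reported as "binding not detected in the plate assay" and will remain candidates.
2. If the intact protein also fails on the chip, the assay will be corrected and repeated.
3. If only the intact protein binds, we will increase fragment density and assess folding, and then try adjacent pairs or forced dimers.
4. If single domains fail in both assays but a pair binds, the site will be assigned to that pair.
5. If a single domain binds saturably with near-intact affinity, the main site will be assigned to it regardless of its plate result.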